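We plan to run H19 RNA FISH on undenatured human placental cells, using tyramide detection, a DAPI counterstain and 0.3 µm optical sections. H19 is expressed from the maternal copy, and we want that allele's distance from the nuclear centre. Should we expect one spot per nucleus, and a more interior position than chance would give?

You may well get one spot, but you would be locating a gene through something that can part from it. A durable signal keeps reporting after separation, and its resting place gets mistaken for the source. PET scans overstate cell homing to bone in this way, because metal label lost from dying cells collects there.

Your RNA could be that lost label. In fetal pig muscle, roughly three in four single H19 spots lie away from both loci, probably because the RNA migrates. I would suspect this in placenta, but cannot predict how often, or whether it would shift positions inward or outward. An interior spot could accompany a peripheral gene.

Expect your present protocol to give the RNA's position only, however crisp the spot. After the tyramide step, permeabilize briefly, denature and hybridize a differently coloured H19 DNA probe. In nuclei showing both alleles, measure 3D spot-to-locus distances. If they are consistently under about 1 µm, use the adjoining DNA signal. Otherwise, drop H19 RNA as your tag.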